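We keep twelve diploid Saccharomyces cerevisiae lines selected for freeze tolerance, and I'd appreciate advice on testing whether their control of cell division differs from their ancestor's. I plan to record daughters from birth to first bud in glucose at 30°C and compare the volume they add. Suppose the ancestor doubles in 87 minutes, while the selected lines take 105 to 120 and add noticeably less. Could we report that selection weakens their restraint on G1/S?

The longer doubling times are what catch my eye, because they predict reduced gain even with normal timing. Wild-type diploid daughters, like haploids, average almost the same G1 length for a given birth size on carbon sources giving 86–124 minute doublings. Log volume gain is specific growth rate times that length, so slower cells add less and look short of an inhibitor.

Use the time stamps as your main score. Follow at least 100 daughters from each line and the ancestor. Take the overlap of the birth-size ranges containing 80% of each population, split it into ten equally wide bins, and average the line-minus-ancestor differences in median G1 minutes. Avoid whole-culture averages, which rise whenever newborns are smaller.

Steady timing isn't established for every genetic cause of slow growth, so read volume gain in those bins as well. Earlier budding with normal gain is probably a false lead. Report evidence of weakened restraint only for lines that bud earlier and add less, once you have confirmed them with at least 300 daughters.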